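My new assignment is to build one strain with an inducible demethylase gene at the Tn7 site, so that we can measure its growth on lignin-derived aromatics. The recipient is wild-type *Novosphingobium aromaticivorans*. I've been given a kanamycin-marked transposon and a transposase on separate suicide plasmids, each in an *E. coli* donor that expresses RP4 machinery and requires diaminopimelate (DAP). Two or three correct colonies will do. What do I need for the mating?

A wild-type alphaproteobacterium and two suicide plasmids make me think of *Rhodobacter sphaeroides*. In that species, this arrangement can give no colonies, and I would add a pEVS104 conjugal helper immediately, however redundant it looked beside the RP4 donors. But my recipient is *N. aromaticivorans*, where triparental mating works. The yield varies, and a helper does raise it, but I am building one strain and need only a few colonies. Extra integrants would go in the waste.

Pre-expressing tnsABCD makes even less sense for this job. I would have to put a replicating plasmid into the recipient and get it out again afterward, all to improve a yield that already meets my needs. Three cultures will do.

1. I'll grow the recipient and the two donors, giving the donors 300 µM DAP and the antibiotics that maintain their plasmids.
2. I'll wash the cells so that no antibiotic carries into the mating, and adjust each suspension to OD600 3.
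3. I'll combine 1 mL of recipient with 200 µL of transposase donor and 400 µL of transposon donor.
4. After pelleting at 4,000 × g, I'll spot the mixture on agar with DAP and no antibiotic, and let it mate for 4 hours at 30°C.
5. I'll resuspend the spot in 1 mL and plate it on kanamycin without DAP, so that the *E. coli* drop out. Since the yield is variable, I'll spread both a small aliquot and the concentrated remainder to get well-separated colonies.
6. I'll restreak a handful and run junction PCR, because resistance alone doesn't tell me that the cassette is in the right place.

Then I can freeze two or three confirmed clones and set up the growth curves. I'm going with the standard triparental mating, and I'll start the recipient first because it grows more slowly than the donors.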